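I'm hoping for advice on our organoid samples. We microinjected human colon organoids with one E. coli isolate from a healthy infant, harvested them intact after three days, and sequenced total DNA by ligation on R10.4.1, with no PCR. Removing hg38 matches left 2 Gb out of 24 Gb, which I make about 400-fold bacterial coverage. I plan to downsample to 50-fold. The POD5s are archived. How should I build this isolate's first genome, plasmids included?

Select reads that carry Dam 6-methyladenine before you downsample anything. Your 2 Gb is merely what hg38 couldn't place, and much of it may be human repeats and bad reads. If only a tenth were bacterial, your intended 50-fold would really be 5-fold. Using all of it instead risks a knotted graph and human repeats circularised as plasmids. Dam marks distinguish E. coli from human DNA on individual reads, with no isolate reference required.

1. Retrieve the POD5s and basecall with an R10.4.1 6-methyladenine model. Confirm that the MM and ML tags survive each step, as FASTQ export tends to strip them. Don't substitute Dcm calls, which are more vulnerable to sequence errors.
2. Replace hg38 with a complete human assembly plus the mitochondrial genome. Retain the aligned reads as your negative control.
3. Scan each remaining read for Dam recognition sites. A 5 kb read should have around twenty.
4. Treat probabilities over 0.8 as positive and under 0.2 as negative. The read's score is positives/(positives + negatives).
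5. Overlay the human and unaligned score distributions. Begin with a minimum of three called sites and a score of 0.5, then move the threshold to the dip below the high-scoring peak, excluding virtually all human reads.
6. Recalculate coverage as selected bases divided by roughly 5 Mb. Downsample now if there is a surplus, and assemble.
7. Look for a clean graph and the dam gene. Every plasmid should be Dam-methylated and free of human repeat matches. Follow up any expected small plasmid in the excluded reads and by PCR.

If no methylated peak appears, check the tags and whether the isolate is Dam-positive. Any Dam-positive contaminant will be retained as well.

These thresholds aren't validated, and the support comes from older chemistry, so your gain may be smaller. You can measure it with two further assemblies, one from every unaligned read and one from a random sample the size of the selected set.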